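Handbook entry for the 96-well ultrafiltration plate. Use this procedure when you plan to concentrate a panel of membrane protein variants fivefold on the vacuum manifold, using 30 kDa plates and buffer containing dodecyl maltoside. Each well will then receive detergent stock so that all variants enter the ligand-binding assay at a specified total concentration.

Each well's final detergent level reflects how much escapes with the filtrate. In Vivaspin and Amicon spin units, this varies severalfold with device and starting concentration, so check the plate instead of trusting its cutoff.

1. Filter buffer alone at your planned concentration, fold and temperature, because retention may not carry over between conditions.
2. Assay feed and pooled retentate by quantitative proton NMR to reveal any buildup.
3. Confirm once with a real sample, since protein binds detergent and may alter its passage.
4. Add only the measured shortfall, so that you avoid overshooting.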